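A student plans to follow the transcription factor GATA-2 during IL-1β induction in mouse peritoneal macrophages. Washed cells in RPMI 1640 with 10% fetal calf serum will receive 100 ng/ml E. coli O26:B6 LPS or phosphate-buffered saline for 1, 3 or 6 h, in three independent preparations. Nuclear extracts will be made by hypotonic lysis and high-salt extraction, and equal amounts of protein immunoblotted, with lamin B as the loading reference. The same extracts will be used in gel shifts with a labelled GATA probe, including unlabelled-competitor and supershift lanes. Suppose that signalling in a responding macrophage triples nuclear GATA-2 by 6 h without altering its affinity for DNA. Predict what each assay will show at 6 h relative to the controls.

I start with the fact that the tripling occurs in a responding cell, while an extract averages the whole dish. If only half the cells responded, I would get twofold. However, 100 ng/ml LPS is a strong stimulus, and serum supplies LPS-binding protein, so I expect most macrophages to respond and the dilution to be modest.

I also wonder whether the gel shift will track abundance. With unchanged affinity and the usual excess of probe, the amount of complex should be roughly proportional to GATA-2. Other GATA proteins could bind the same sequence, but they would have to supply much of that band to hide the rise, and the supershift would reveal this.

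At 6 h, then, I expect the immunoblot to show close to three times as much GATA-2 relative to lamin B as the time-matched saline control, with lamin B essentially unchanged. The gel shift should show a GATA-2 complex at the same position but roughly three times as intense. Excess unlabelled probe should largely abolish it, and GATA-2 antibody should supershift or deplete it. The stronger band reflects more nuclear GATA-2 binding with the same affinity.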